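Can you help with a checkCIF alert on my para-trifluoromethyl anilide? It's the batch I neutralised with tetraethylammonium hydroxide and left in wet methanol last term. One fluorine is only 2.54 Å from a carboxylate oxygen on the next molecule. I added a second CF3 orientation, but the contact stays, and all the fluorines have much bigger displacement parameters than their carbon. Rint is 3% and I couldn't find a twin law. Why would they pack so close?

Your CF3 has probably hydrolysed to CO2H during its months in wet methanol. Hydroxide can deprotonate the anilide NH, which may promote fluoride loss from a para CF3. A distance of 2.54 Å is implausible for fluorine against oxygen, but typical of an acid to carboxylate hydrogen bond, and modelling two oxygens as three fluorines would inflate their displacement parameters.

- Delete both sets of fluorines and inspect the difference map. Two peaks about 1.2 to 1.3 Å from a planar carbon indicate carboxyl, whereas CF3 gives three peaks or a ring of density.
- If there are two, refine these as unrestrained oxygens, look for the bridging hydrogen, recheck charge balance and update the formula.
- Confirm by mass spectrometry on a washed crystal and the mother liquor (24 Da lighter), and look for fluoride in the liquor by 19F NMR.

For the intact salt, use fresh material with at most one equivalent of base, added cold, and crystallise promptly from dry acetonitrile and ether.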